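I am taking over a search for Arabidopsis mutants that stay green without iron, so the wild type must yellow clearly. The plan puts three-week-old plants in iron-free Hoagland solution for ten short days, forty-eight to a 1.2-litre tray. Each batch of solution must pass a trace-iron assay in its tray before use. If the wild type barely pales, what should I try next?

Everyone would blame contaminating iron, but the assay should already have caught that. I keep returning instead to how many individuals live off one fixed stock. When a process needs a material that others are also removing, it can stall. I remember that an electrode makes hardly any gel around bacteria when the crosslinking mediator is scarce, probably because the cells use up its active form.

In my trays the other consumers are neighbouring plants, which leave 25 ml apiece. It is tempting to pack in more to mop up the last iron, but crowded Arabidopsis is known to stay greener. I would make the wild type resemble the very mutants I want, and lose them against that background.

The materials in short supply are probably manganese and zinc. Starved roots induce an iron-uptake system that lets these metals in, and their accumulation appears to drive some of the yellowing. Crowding reduces it, as does diluting both.

So my next attempt would be three plants per tray, giving 400 ml each, with manganese and zinc at full strength. Since a screen needs numbers, I would also try twelve per tray, as 100 ml each still gives clear symptoms. I'll choose by young-leaf chlorophyll against iron-fed controls, then hold that density for every genotype.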